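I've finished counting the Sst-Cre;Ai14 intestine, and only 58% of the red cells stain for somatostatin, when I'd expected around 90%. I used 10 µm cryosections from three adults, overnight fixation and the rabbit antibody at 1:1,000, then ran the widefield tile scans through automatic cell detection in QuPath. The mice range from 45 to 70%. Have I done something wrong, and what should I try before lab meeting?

Probably not. My best bet is undercounted staining, because tdTomato fills the cell while somatostatin is often basal, outside the section or QuPath's outline.

Check 50 red "negatives" per mouse by eye. If you see signal, lower the threshold or increase cell expansion. Exclude red objects outside the epithelium, since Sst-Cre also labels enteric neurons, and neighbours picking up tdTomato glare.

If staining is faint, try 1:250 and 1:500 overnight on your worst mouse, with and without citrate retrieval, and take confocal stacks. Heating kills tdTomato fluorescence, so add a non-rabbit anti-RFP.

Cells that stay negative may have expressed Sst earlier, as Ai14 labelling is permanent. For lab meeting, bring manual versus automatic counts per mouse, plus the percentage of somatostatin-positive cells that are red.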